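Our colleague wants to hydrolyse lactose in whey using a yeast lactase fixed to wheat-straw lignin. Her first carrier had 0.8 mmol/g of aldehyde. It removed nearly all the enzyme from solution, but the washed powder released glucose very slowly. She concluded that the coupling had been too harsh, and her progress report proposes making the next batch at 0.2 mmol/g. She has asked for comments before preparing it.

I would move in the opposite direction, to about 1.5 mmol/g. Her reasoning suits agarose, where the surface between attachment points leaves protein alone. On lignin that surface is hydrophobic and sticky. Removing aldehydes probably exposes more of it, which can cost much more activity than the avoided bonds would have.

One control will show whether the backbone is involved. She should treat some carrier with sodium borohydride, wash it and offer it lactase. Strong uptake with the aldehydes quenched means that the lignin itself binds the enzyme.

She should also compare the old and denser carriers at matched loading and contact time, judging them by glucose released per minute per gram of washed powder. Uptake may look perfect for both. This comparison matters because the mechanism is inferred and lactase may respond differently.

If the control binds strongly and activity stays poor, grafting glucosamine and oxidizing it with periodate would give a more hydrophilic surface that still attaches the enzyme covalently. Even then, she should expect only modest recovery.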